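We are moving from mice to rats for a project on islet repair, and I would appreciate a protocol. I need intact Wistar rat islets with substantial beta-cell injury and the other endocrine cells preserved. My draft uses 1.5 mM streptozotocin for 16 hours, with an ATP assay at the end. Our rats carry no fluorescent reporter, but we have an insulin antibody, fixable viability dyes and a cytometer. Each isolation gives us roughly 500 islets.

Make the first isolation a titration that measures beta and non-beta survival separately. Uptake through GLUT2 does not ensure that neighbouring cells live. In intact mouse islets, a 16-hour exposure can go from selective at 1 mM to almost uniformly lethal at 1.5 mM. That guidance has a small evidence base and sets no threshold for rats. ATP cannot tell you which cells you lost.

1. Let the islets recover for 24–48 hours, then allocate 70–100 to each dish.
2. Apply vehicle or 0.25, 0.5, 1.0 or 1.5 mM streptozotocin, dissolved immediately beforehand, for 16 hours. The lowest dose allows for greater sensitivity in rats.
3. Add a sixth dish with 1.5 mM plus 10 micromolar olaparib, present from three hours earlier. This PARP inhibitor protects mouse islets, so rescue would argue against rough handling as the cause of death.
4. Image every dish, looking for disintegration.
5. Save the medium, disperse the islets with trypsin and combine the two. Otherwise you discard shed dead cells.
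6. Stain with a fixable dye bright enough to exceed beta-cell autofluorescence. Then fix, permeabilise and stain for insulin. Add counting beads to check that recovery is comparable.
7. Gate out debris and count living insulin-positive cells, living insulin-negative cells and dead cells. Leave the dead unclassified, because dying cells can lose markers.
8. Calculate each living group's percentage of all three groups combined. Relative survival is that percentage divided by the same percentage in vehicle.
9. Pick a concentration with reduced beta survival and non-beta survival near one. Go lower if both are reduced, and confirm your choice on independent isolations.

A non-beta value well above one suggests uneven recovery or beta cells that have lost insulin staining. If you switch to cytokines, repeat the whole check, because they can kill both populations.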